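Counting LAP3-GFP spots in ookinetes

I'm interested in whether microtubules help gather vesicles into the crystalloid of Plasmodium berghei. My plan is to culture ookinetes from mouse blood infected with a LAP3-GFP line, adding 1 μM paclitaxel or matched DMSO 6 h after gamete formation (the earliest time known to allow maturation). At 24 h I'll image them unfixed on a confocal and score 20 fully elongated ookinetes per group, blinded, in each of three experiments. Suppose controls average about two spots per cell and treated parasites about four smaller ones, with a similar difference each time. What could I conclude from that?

The natural reading is that paclitaxel impairs crystalloid assembly. More numerous, smaller spots are what you would expect if LAP3-containing vesicles still form and cluster locally but fail to gather into the usual one or two bodies. Since paclitaxel stabilises microtubules, that points to a role for normal microtubule behaviour in bringing them together.

Eighteen hours of drug exposure does raise the question of whether the spots are simply fragments in dying cells. For that to explain the result, the parasites you score would have to be seriously compromised. Yet at 6 h they are still essentially round zygotes, so each fully elongated ookinete has built its shape in the presence of the drug. That takes sustained protein synthesis, membrane growth and cytoskeletal assembly. Badly poisoned cells would tend to arrest as round or retort forms, which you exclude from both groups. Comparing the same mature form also makes a gross developmental delay an unlikely explanation.

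General toxicity is therefore a poor fit, and the natural reading holds. With matched DMSO, blinded scoring and a similar shift in three experiments, you could conclude that paclitaxel partly inhibits the consolidation of LAP3-positive material, supporting a contribution of microtubules to crystalloid assembly. Report the roughly two versus four spots per cell, using the three experiments as your replicates, with vesicle transport along microtubules as the proposed mechanism.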